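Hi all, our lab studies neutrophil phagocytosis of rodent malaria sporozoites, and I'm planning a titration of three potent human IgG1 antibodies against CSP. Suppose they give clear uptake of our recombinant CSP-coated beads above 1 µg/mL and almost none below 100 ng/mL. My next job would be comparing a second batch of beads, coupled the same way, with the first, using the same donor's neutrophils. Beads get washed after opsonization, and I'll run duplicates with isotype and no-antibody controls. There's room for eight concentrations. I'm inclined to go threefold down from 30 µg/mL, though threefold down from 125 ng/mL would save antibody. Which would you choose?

Eight threefold steps from 30 µg/mL give 30, 10, 3.3 and 1.1 µg/mL, followed by about 370, 123, 41 and 14 ng/mL. On the response you describe, that puts four points in the region of clear uptake, two within the transition and two at baseline. Starting from 125 ng/mL gives one point barely inside the transition and seven below 100 ng/mL, ending near 0.06 ng/mL. Two bead batches would then look alike simply because neither was being taken up.

The antibodies' potency does not rescue the lower range. Tight binding can occur at low concentrations, but phagocytosis needs enough Fc on each bead to cluster receptors, and your supposed uptake values already reflect that requirement. The opposite concern is that 30 µg/mL might suppress uptake because free IgG competes for Fc receptors. Washing after opsonization removes that free antibody, and the isotype and no-antibody controls will show uptake that does not depend on CSP recognition.

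The upper points may be somewhat redundant, but they are useful for comparing batches. A difference in the amount of coupled CSP could change the maximum uptake, the concentration at which uptake begins, or both, and you need the plateau to distinguish these. Two points in the transition will give only a modestly precise midpoint, yet with their neighbours and duplicates they should reveal a substantial shift. Using the same donor removes a major source of variation, including Fc receptor genotype. The antibody cost is also small: if you opsonize in 100 µL, a whole duplicate series uses about 9 µg per antibody for each bead batch, before pipetting excess.

I would go threefold down from 30 µg/mL, as you were inclined to, and use that same series for both batches with the controls you have planned.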